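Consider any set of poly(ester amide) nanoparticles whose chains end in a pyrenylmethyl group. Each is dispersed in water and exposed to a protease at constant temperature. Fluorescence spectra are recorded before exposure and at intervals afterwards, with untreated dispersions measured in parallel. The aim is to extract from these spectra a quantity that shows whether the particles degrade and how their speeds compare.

Ordinarily one expects R = I_III/I_I to fall as pyrene enters water, but these intact particles already read a water-like 0.61. Hydrolysed material reads about 0.67–0.69. Because the spectrum sums both contributions, cleavage makes ΔR = R(t) − R(0) positive.

Later, R can partly drop back, possibly through fragment aggregation. A given ΔR therefore fits two times and cannot specify percent degraded. Faster digestion does, however, bring the maximum forward. Hence, plot ΔR against untreated controls and rank samples by time to the peak, which precedes complete degradation.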